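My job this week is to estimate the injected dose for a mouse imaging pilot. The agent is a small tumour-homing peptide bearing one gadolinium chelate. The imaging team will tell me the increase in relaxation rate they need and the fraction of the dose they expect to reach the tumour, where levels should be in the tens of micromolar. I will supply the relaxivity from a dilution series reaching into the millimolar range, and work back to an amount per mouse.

The tumour concentration I need is the required rate increase divided by r1, so any overestimate of r1 becomes an underdose. Peptides of this kind can double their r1 between about 20 µM and 2 mM. If ours does, one slope through my series could lead me to inject roughly half of what is needed.

So I will make triplicates at 0.02, 0.2 and 2 mM from a stock assayed for Gd, and calculate r1 = [1/T1(sample) − 1/T1(blank)]/c for each, in seconds and mM. Replicate blanks matter because a small bias distorts the weakest sample most. A parallel Gd-DOTA series will help me interpret any trend: drift in both implicates my blank or pipetting, while a rise in the peptide alone is real.

Since animals depend on the answer, I will measure at body temperature and the scanner's field, including serum and target-bound samples.

If the values agree within error, one slope will do. If they differ, I will list them by concentration and base the dose on the one nearest the expected tumour level.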